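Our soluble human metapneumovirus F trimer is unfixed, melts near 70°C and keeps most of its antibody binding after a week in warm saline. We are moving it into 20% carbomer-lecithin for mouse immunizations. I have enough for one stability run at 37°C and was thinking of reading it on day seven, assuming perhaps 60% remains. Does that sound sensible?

Assuming 60% could have you planning around a signal that no longer exists. At 37°C, carbomer-lecithin can abolish detectable binding to thermostable, unfixed HIV Env within three days, whereas saponin complexes leave about half after a week. Apex and receptor-site signals vanish together, so monomer epitopes offer no fallback. Your protein may differ, so test the actual mixture at 0, 2, 6, 12, 24, 48 and 72 hours. Compare each antibody with its own untreated starting response, run native gels, and be prepared for background readings.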